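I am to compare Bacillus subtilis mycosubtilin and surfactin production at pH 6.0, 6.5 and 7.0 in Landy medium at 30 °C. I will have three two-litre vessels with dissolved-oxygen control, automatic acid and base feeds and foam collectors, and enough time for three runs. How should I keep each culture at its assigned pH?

Unequal aeration is the obvious worry, but oxygen control covers that.

A range like this usually calls for different stabilising additives at high doses, and anything so concentrated may act on the process itself. In flasks, I would be tempted by 100 mM MES at the low end. That can give roughly sixfold less mycosubtilin than MOPS, making acidity look harmful, which is why flasks get MOPS alone despite the extra drift.

For that to happen, though, the buffer has to be in the medium. My vessels titrate themselves, so they need neither compound.

I will run them in the ordinary way, with plain Landy medium, calibrated probes and the controllers set to the three values. I will measure biomass and both products every 12 hours for at least 72 hours, since surfactin may build after 48 and mycosubtilin may pass its peak.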